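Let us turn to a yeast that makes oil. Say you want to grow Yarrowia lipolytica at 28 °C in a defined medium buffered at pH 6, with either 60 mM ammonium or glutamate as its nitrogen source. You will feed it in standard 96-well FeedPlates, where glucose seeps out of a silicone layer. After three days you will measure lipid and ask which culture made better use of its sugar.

Test the feed without yeast before you compare anything. Fill three wells with your medium containing ammonium and three without it, at equal pH and osmolality. Shake for 24 hours at 28 °C, weigh to allow for evaporation, and assay glucose.

Why bother, when the wells look identical? In another medium, cell-free Wilms-MOPS at pH 7.5 and 37 °C, these plates lose about half their measurable delivery once ammonium passes roughly 20 mM. Whether any gap survives in your acidic medium is an open question, since below pH 6.5 they release quickly despite ammonium. If one does, you would mistake a smaller meal for poorer conversion.

The silicone matters too. The “high release ++” version hardly responds to ammonium, pH or osmolality in Wilms-MOPS, so never lend it the standard plate's corrections or 0.9 mg starting burst.

Now read your six wells. Ordinary variation is about 10%. If the gap is clearly larger, run a cell-free time course for each nitrogen source, fitting mass = rate × time + burst below 13 mg. Otherwise, fit one line in your own medium and use it for both.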